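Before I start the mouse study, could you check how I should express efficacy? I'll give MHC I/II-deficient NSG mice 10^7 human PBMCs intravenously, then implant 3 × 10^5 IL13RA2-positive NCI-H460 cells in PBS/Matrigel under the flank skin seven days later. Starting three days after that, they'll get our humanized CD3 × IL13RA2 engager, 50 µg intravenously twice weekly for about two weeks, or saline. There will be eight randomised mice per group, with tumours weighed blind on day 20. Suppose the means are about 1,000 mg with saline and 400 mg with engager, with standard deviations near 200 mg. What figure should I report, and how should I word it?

Comparing final weights assumes that the excised mass is mostly tumour and that starting burden is negligible or accounted for. Residual Matrigel and infiltrating cells could undermine that in small nodules, but H460 grows quickly and your inoculum is only around a milligram. Even a rough 50 mg of residual material in both groups would move the reduction only from 60% to 63%, so no baseline correction is needed.

Nonspecific CD3 stimulation could also slow growth, and saline cannot exclude it. However, a conventional engager with one CD3 arm and a silent or absent Fc needs target binding for strong activation, so this is unlikely to explain most of the effect. It also leaves the efficacy figure intact. Claiming IL13RA2 dependence would require an irrelevant-target CD3 engager or knockout tumours.

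Report 60% tumour growth inhibition, calculated as 100 × (1 − 400/1,000), equivalent to a treated-to-control ratio of 40%. I would write: "In PBMC-humanised mice treated from three days after implantation, the engager reduced mean day-20 tumour weight by 60% relative to saline (400 ± 200 versus 1,000 ± 200 mg, mean ± SD; eight per group; approximate 95% CI, 43–76%)." Because dosing starts so early, describe this as inhibition of outgrowth, not regression of established tumours.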